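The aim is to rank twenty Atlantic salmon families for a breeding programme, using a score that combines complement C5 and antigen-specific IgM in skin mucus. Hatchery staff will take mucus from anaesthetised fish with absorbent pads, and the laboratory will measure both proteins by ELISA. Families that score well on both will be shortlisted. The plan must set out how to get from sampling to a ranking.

**Qualifying the inputs.** Each protein will enter the score only after its collection material passes a recovery check. One pad for everything could leave half the score near the assay floor, blurring family differences. In salmon skin mucus, cotton lowers both readings, medical wipes lower C5 without detectable IgM loss, and gauze lowers IgM without clear C5 loss.

Several scraped samples covering low and high levels will be divided into 300 µL aliquots and spun in filter tubes with each candidate or without absorbent. Matched aliquots will be read on one plate against reference curves. Recovery will be calculated per protein as 100 × absorbent concentration / control concentration, and must be high and consistent.

**Collection.** The starting candidates are wipes for IgM and gauze for C5. As tube performance may not carry over to live fish, gauze will first be compared with wipes at matching sites on opposite flanks. A single material will be adopted only if it passes for both targets. Otherwise, filtrates will remain separate. Body sites will be fixed.

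**Ranking.** We will standardise each qualified measurement, average the two, and rank families with allowance for tank and plate.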